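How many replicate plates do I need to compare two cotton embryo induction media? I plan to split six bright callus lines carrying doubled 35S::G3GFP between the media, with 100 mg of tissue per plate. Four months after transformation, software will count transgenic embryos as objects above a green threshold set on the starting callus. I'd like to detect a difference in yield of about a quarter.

Replication depends on the variation in your counts, so first consider how an embryo gets counted. You calibrate detection on one developmental state and apply it to the next. If a marker dims during that transition, real objects drop below the cutoff, and replication can't repair the loss because it recurs on every plate.

With a threshold taken from callus, you would undercount embryos on both media. Counts might be too low to compare, and if one medium speeds differentiation, it could even look worse for doing its job better.

This is a known risk with your variant. G3GFP is as convincing as sfGFP or Clover in cotton callus, yet becomes pale in somatic embryos while they stay bright in the same vector. Doubled 35S works well at four months, so the protein is the thing to change. The cause hasn't been identified, and there is no measured fold loss that you could use as a correction.

Remake the lines with sfGFP or Clover and schedule a pilot through the embryo stage. Image several independent lines at fixed settings, subtract the background of matching empty-vector embryos, and set the threshold on transgenic embryos. Check the software against a white-light count, testing dim embryos by PCR and western blot. Then calculate your plate number from the variation in that pilot.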